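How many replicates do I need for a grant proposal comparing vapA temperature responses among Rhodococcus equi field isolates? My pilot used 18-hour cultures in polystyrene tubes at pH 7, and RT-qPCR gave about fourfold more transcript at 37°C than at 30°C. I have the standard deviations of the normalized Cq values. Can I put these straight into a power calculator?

Repeat the pilot in glass first, starters included. You should see something like a hundredfold contrast, and plastic can raise the 30°C baseline by tens of times. Both your mean and your variance may therefore reflect the tubes. Grow three independent glass cultures per temperature, plus several in your current tubes at 30°C with identical fill and shaking, to check that explanation. Base the power calculation on the glass data. Switching suppliers is unreliable because the effect changes between lots, so use only lots that match glass within replicate scatter.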